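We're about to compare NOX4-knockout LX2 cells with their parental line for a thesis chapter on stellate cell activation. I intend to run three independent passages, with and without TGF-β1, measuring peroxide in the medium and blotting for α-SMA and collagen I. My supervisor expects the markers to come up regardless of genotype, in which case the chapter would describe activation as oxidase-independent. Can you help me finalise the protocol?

Add a NOX1 knockdown before committing to that description. In LX2 cells, NOX1 can carry the response when NOX4 is missing, so your supervisor's prediction could come true even though activation depends on oxidases. Laboratories disagree in their results on this, which is why you should test your own stock.

For each passage, proceed as follows.

1. Transfect parental and knockout cells with either scrambled or NOX1 siRNA, and demonstrate the loss of protein by immunoblot. This comparison matters most. A transient knockdown will serve, and it spares you a stable double knockout that may prove hard to make.
2. Split each group between vehicle and 2 ng/mL TGF-β1. Assay peroxide with Amplex Red after 24 hours, and harvest for markers after 48.
3. Divide the amount of H₂O₂ by milligrams of protein and by hours of collection. Compare these rates without rescaling each genotype to its vehicle. Edited hTERT-HSC pools have an elevated baseline that such rescaling hides, and you need to see whether your LX2 cells do too.
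4. Measure transcripts and protein for the remaining oxidases and their partners, including p22phox. Don't dismiss an oxidase for being unchanged, because NOX1 supports activation without being upregulated.
5. If you'd like a quick pharmacological indication, add a 2.5 µM diphenyleneiodonium arm with a viability assay. Its action on other flavoproteins means the knockdown must still confirm any effect.

Afterwards, silence the two oxidases separately and together in unedited LX2 and in a second line such as hTERT-HSC.

Write the chapter around redundancy if the pair is needed to impair induction and each single depletion leaves it intact. Should peroxide stay high, look for an additional source. Reserve any discussion of oxidase independence for cells that still activate when their absolute peroxide rate is low.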